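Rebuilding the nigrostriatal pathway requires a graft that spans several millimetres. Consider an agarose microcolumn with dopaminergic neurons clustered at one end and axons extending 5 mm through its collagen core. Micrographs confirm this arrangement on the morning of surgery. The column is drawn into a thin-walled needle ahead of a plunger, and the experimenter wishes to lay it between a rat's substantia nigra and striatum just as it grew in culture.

The needle must descend closed. Otherwise brain tissue can enter even a 420 µm bore and compact the column before release begins. Heat-seal one end of snug polyurethane tubing, trim the seal to 0.5 mm, and slit the seal three times lengthwise. Slide this sterile sheath over the loaded needle. At depth, clamp the needle and pull the sheath upward until the tip breaks through. Then retract both over a stationary plunger. Because support is limited and qualitative, confirm full-length axons in thick, cleared slabs from brains collected immediately.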